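A measurement reads low when a barrier keeps its target and its detecting agent apart.

Cellulose is analysed by swelling it in acid and breaking it into sugars. An hour suits fine powders, but leaves some coarse grades partly undissolved, probably because acid enters them slowly. Glucose reads low until the powder is milled and swollen for longer.

Lipid transfer between cells is tested across a fine-pored insert. This can miss transfer that unfiltered medium from the donor cells reveals, possibly because large carriers cannot cross. In both cases, a more open route exposes what the standard one misses.

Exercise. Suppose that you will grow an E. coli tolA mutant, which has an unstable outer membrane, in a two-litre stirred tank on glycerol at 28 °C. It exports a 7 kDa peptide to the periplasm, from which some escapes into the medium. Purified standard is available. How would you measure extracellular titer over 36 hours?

Solution. The product leaves through a membrane that may come away with it, and wrapped material can escape extraction. Shed vesicles would correspond to the coarse grains, sheltering peptide from acid. They also resemble the lipid carriers, since a filter could remove them, so we must both keep them and open them. Otherwise a productive strain could be rejected.

For tolA this is only a suspicion. After strong depletion of the envelope protein Lpp in stirred tanks, however, acid treatment and reversed-phase HPLC can miss nearly everything, probably through vesicle enclosure, although spikes and microtiter samples assay well.

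Pellet the cells and keep the supernatant unfiltered and unacidified. Heat it in SDS sample buffer, and run dilutions on a 10–20% Tricine gel with peptide standards and a preinduction sample. Stain with Coomassie. Within the linear range, micrograms in the intact band divided by microlitres of original supernatant gives g/L. Adopt HPLC only if it matches on early, middle and late reactor samples.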